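A process that is left among its own products comes increasingly under their control. Its rate with those products cleared may therefore say little about its rate with them present.

Cultured breast cancer cells offer one example. After days in the same medium they may barely respond to estradiol, and extra hormone does not help. Unidentified substances from the cells themselves are probably responsible, and changing all the medium daily strengthens the response.

A platinum and nickel glucose electrode offers a looser one. It reads lower with repeated scans, possibly because gluconate made from the sugar remains on the nickel. Since that product would be on the surface, the remedy is electrical: a mildly negative hold between scans.

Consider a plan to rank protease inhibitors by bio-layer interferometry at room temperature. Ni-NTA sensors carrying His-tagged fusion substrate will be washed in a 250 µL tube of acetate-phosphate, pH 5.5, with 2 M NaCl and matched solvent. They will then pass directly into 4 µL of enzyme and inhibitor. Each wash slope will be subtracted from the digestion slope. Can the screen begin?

The correction is measured where released material disperses, but applied where it collects. Here that material is uncut substrate, which acid frees from the nickel. As with the secretions and the gluconate, its retention probably alters the rate, in this case through rebinding. The plan would subtract a loss that is no longer occurring. Rates would read low, and a partial inhibitor might appear complete.

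No clearing step is needed, because this retention is helpful. Although a tube loses about 2.5% of the substrate per minute at pH 5.5, net loss in a 4 µL drop is essentially nil. Keep a 60-second tube wash to remove excess protein, but discard its slope. Insert a 30-second wash in a fresh drop with matched solvent, expect a level baseline, and exchange that drop for the enzyme mixture. Subtract only a blank recorded in a drop, which should be nearly flat.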